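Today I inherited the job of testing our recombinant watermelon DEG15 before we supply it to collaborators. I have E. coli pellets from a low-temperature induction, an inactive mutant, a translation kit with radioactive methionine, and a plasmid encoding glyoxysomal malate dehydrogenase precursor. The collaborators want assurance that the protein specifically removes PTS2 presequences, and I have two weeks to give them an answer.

Normally I would digest the malate dehydrogenase precursor and look for the smaller band, but that test can pass an enzyme with no specificity. Its junction yields to unrelated proteases and to DEG15 behaving as an ordinary protease. My mutant would only tell me which enzyme was responsible.

So my first task is to get templates for thiolase and glyoxysomal citrate synthase precursors. I am fixing the rule now: both must give clean mature-sized products, absent with buffer or mutant, or I give no assurance.

I will spin the translations at 50,000 × g for 20 minutes and purify the enzyme that day, since it deteriorates in the fridge. Reactions will contain 10 µL of each, at 30°C for three hours and overnight, comparing 2 mM calcium plus calmodulin against 2.5 mM EDTA/EGTA.

I should warn the collaborators that soluble protein may fail even in the calcium tubes. I also cannot assume these conditions support native processing, so I will ask around for plant-derived dimer to check them.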